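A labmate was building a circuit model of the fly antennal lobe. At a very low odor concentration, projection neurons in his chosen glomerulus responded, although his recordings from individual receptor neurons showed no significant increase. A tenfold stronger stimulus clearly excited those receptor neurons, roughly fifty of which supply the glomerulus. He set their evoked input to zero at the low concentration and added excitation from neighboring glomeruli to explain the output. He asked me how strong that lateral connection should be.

Data like these arise naturally when an odor adds about one spike to each receptor neuron. Spontaneous firing hides that spike in individual recordings, while the glomerulus receives it from fifty axons at once. His zero was therefore unsupported, and fitting a lateral weight around it could assign direct input to the wrong pathway.

I suggested first taking a range of plausible rate increases, Δr, from his confidence interval and concentration curve. Pooled detectability is at most Δr√N/σ, for N axons whose rates have standard deviation σ across trials. Assuming a 1 Hz increase and σ of 3 Hz, that rises from 0.33 for one axon to about 2.4 for fifty.

He should then image the receptor terminals as a single region, average ΔF/F across repeats per fly, and look for a concentration-dependent signal above solvent. This needs testing because the supporting evidence is limited, and shared noise or poor optics can erase the gain.

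Terminal calcium is also regulated locally, so he should interpret it alongside his spike curves. The lateral connection is worth fitting if plausible direct input still cannot explain the output.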